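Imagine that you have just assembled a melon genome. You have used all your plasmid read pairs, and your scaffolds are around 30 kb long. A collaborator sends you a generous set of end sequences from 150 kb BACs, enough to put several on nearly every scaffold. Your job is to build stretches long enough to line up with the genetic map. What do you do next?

Connect the neighbors first. Those BACs jump five scaffolds at a time, so even plentiful pairs weave separate chains through one region and inflate your genome. Align an independent draft of a close, collinear melon cultivar. A fragmented one works, because it mostly breaks elsewhere. Where unique matches put your scaffolds side by side on one of its scaffolds, join them, requiring two pieces of evidence. Borrow order, orientation and rough spacing, never bases. Then add the BACs. Experience with this is limited, so verify marker order and total length.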